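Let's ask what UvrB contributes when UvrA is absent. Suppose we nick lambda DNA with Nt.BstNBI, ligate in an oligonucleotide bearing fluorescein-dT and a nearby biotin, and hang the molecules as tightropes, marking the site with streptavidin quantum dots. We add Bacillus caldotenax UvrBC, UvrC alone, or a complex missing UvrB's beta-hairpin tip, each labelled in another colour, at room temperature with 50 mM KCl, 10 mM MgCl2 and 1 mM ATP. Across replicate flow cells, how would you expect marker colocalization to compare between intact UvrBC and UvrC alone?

I picture UvrC landing on a tightrope by itself. It can grip DNA, but it has little means of distinguishing fluorescein-dT from the surrounding 48 kilobases, so it should mostly sit wherever it lands. With UvrB attached, the complex can slide more readily and carries a beta-hairpin that probes between the strands. UvrA normally opens the DNA and loads UvrB, so I expect recognition without it to be less efficient. Still, a sliding complex gets repeated attempts at a bulky lesion over many minutes, and even occasional capture can build up occupancy.

Would it still be there when I looked? With magnesium and ATP present, I wonder whether UvrBC could incise the DNA and remove the marker, erasing its own successes. That would require cuts on both sides and release of the fragment at most engaged sites during the observation. These thermophile proteins are far below their working temperature, incision without UvrA is poor on sealed duplex, and there is no UvrD to displace the product. I therefore expect binding to outlast the measurement.

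I also wonder whether the complex would stop at an unsealed nick or the quantum dot attachment. Leftover Nt.BstNBI nicks elsewhere would mostly draw protein away from the marker, while a nick or obstruction beside it could add some signal. Ligation should limit the nicks, and the obstruction is common to all three samples. A biotin-only insert would show how much enrichment belongs specifically to fluorescein, but I see no reason for either effect to reverse the comparison.

I expect intact UvrBC to colocalize with the marker clearly more often than UvrC alone, which should lie near the chance level set by the scoring window and protein density. Removing the hairpin tip should bring colocalization back towards that baseline, supporting UvrB as the source of the site preference.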